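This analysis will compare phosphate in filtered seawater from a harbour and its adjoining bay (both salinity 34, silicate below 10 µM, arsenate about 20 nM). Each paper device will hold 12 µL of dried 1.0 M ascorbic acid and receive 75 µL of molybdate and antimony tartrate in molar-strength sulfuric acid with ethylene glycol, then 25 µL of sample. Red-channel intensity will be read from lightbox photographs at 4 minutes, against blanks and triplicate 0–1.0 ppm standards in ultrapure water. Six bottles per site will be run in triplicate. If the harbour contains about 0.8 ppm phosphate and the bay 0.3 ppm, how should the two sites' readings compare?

We are calibrating in pure water and measuring seawater, so let's ask whether salt could hide the phosphate. Molybdenum blue chemistry with ascorbic acid and antimony has very little salt error, and here 25 µL of sample meets 75 µL of strongly acidic reagent, which overwhelms seawater's buffering. Salt might shift wicking or colour development slightly, but both sites have the same salinity. It would have to suppress most of the response to erase this difference, which is unlikely.

Could other ions add colour? Taking ppm as phosphate, we have about 8.4 µM in the harbour and 3.2 µM in the bay, or roughly three times those values if expressed as phosphorus. Arsenate at 0.02 µM adds under one percent even if it reacts fully. Silicate could be comparable in concentration to phosphate, but it responds weakly at this acidity within four minutes, far too little to close a 5 µM gap.

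We should therefore see a deeper blue and lower red-channel intensity for the harbour, with calibrated readings near 0.8 ppm against 0.3 ppm for the bay. The blank-corrected signal should be roughly 2.7 times larger if the response is linear, although raw intensities will not show that ratio. The bay's faint colour may lie near the detection limit of a photographed paper device, so the ratio will be less certain than the ranking, but six bottles per site should show the harbour to be higher.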